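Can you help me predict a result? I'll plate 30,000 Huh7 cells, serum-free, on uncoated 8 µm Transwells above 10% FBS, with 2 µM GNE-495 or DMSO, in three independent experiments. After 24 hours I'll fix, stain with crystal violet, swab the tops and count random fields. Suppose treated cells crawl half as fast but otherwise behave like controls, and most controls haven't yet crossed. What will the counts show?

You should count fewer cells on the undersides with GNE-495. Because most controls haven't crossed by 24 hours, the assay hasn't saturated, and slower cells won't have caught up.

An inhibitor could also lower counts by killing cells or slowing division, but that requires a difference in survival or growth, and you've specified that treated cells otherwise behave like controls. A day with a serum-free upper chamber also allows only limited division, shared here by both groups.

So the straightforward reading holds. Expect lower treated counts across the three experiments, very roughly half of DMSO, although crossing isn't strictly proportional to speed. That drop reflects reduced migration.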